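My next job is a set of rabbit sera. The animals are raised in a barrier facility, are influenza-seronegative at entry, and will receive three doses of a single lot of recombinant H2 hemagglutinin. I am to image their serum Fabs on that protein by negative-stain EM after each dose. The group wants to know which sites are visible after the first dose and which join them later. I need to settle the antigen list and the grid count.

I would think about a second antigen if these were adult human vaccinees. Their Fabs can appear at a new site on H1 after H2 vaccination while escaping detection on H2, although that rests on one epitope in one donor. The extra antigen there stands for a different hemagglutinin in the person's past.

These rabbits have no such past. Everything recalled by doses two and three was primed by the same H2 protein, so the earlier-exposure antigen and the vaccine antigen are identical. There is no older strain for their memory cells to prefer, and no older protein offering a second view of scarce Fabs. The group is also asking only what becomes visible on H2.

I will run the normal procedure, incubating 500 μg of papain-digested IgG with 10 μg of H2 for 16–20 hours at room temperature. Then come size exclusion, grids at about 20 μg/mL, 2% uranyl formate, and 2D and 3D classification. I will order H2 alone and book one complex per rabbit per bleed.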